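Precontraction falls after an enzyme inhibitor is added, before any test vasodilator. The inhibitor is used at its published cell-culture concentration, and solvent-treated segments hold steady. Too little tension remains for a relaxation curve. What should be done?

Try a lower concentration first, since cell-culture doses often include serum binding and can be excessive in protein-free buffer, relaxing the vessel by themselves. Test threefold steps from about a hundredth of the current dose, choosing the lowest that still inhibits the enzyme and leaves tone steady. Covalent inhibition builds with time, so for the lipase inhibitors JZL184 and MAFP in rat mesenteric arteries, start at 300 nM and 30 nM respectively for 40 minutes.

The fall could also be a real effect of an accumulating dilator or lost constrictor. If an unrelated inhibitor of the same enzyme reproduces it at a low concentration, it is probably on target. Depression of a 60 mM KCl contraction instead suggests calcium channel block or toxicity, while reversal by denudation implicates the endothelium.

If the fall persists, preincubate for 30 minutes, then titrate the constrictor to match control tone, around 50 to 80% of the KCl response. This restores tension, but the inhibitor's relaxant action may still mimic potentiation. Failing that, switch constrictor, for example to U46619, or change inhibitor. Include an inhibitor-treated time control to confirm the plateau holds.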